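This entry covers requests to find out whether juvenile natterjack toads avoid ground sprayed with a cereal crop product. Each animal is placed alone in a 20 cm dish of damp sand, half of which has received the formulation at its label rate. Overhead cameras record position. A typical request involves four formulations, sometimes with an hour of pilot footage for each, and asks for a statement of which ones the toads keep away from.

1. Record for about 24 hours, using infrared overnight. Toads can be slow to move and settle, so a clearly avoided formulation may show roughly 50% occupancy in the first hour.

2. Mark null pilot results as inconclusive and repeat them at full length. Their confidence intervals do not restrict how strong avoidance may become later.

3. Save labour by scoring every 15 to 60 minutes, never by stopping early. Sparse scoring barely shifts the mean, though marginal effects may lose significance.

4. Use more than 16 toads per formulation where possible, because individuals differ greatly.

5. Omit the central 2.5 cm strip, where contact is ambiguous. Calculate 100 × treated time / (treated time + clean time) per toad.

6. Apply Wilcoxon signed-rank tests against 50%, controlling the false discovery rate because several formulations are tested.

7. Confirm visits to both halves, plot hourly and cumulative occupancy, and prolong drifting runs, since no minimum duration has been established.

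8. Limit conclusions to sprayed sand, because avoidance may be weaker on field soil.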